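Overexpression in fly clock cells is meant to reveal whether a particular protein divides activity between day and night. I read that unrelated proteins can shift the balance too, possibly because making them strains the cell. The parental controls make no driven protein, so they cannot expose this.

Bacterial complementation has a similar weakness. The sugar that induces a replacement gene can rescue some metabolic mutants unaided, galactose probably by supplying a route around the block. In both readings, the procedure for supplying a gene does something that gets mistaken for the gene's function.

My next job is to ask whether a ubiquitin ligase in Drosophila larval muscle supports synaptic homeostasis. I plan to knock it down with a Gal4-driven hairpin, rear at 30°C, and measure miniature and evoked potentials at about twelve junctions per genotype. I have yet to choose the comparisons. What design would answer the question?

My equivalent of the expression burden or the sugar is the driver. If I use wild type as the reference, I could blame the knockdown for small miniatures that would be there anyway. The resemblance doesn't tell me the mechanism, which is unknown, but muscle Gal4 alone at 30°C can take 35–40% off quantal size and add about 50% to quantal content.

My reference will therefore be driver heterozygotes expressing a neutral hairpin. I'll rear wild type and undriven hairpin larvae alongside to measure offset and leak. Requiring a difference from driverless larvae too would be a mistake, since losing compensation could bring quantal content right back to their level.

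Heat needs separate handling, as it can prevent compensation when receptors are impaired. I'll repeat any failure at 25°C, verify knockdown because cooling weakens Gal4, and show that controls compensate for a comparable receptor impairment before assigning the ligase a role.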